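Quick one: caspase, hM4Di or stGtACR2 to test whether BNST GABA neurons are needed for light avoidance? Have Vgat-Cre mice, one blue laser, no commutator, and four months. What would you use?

I'd use hM4Di. It needs no tether, so the mice can pass freely through a light/dark box doorway, it adds no light to a light avoidance assay, and it fits comfortably into four months.

Inject AAV-hSyn-DIO-hM4Di-mCherry bilaterally, about 150 to 200 nL per side at roughly 5 × 10^12 vg/mL, with DIO-mCherry littermates as controls and 10 to 12 mice per group. Wait three to four weeks, habituate them to injections, then give both groups either deschloroclozapine at 0.1 mg/kg i.p. 15 minutes before testing or CNO at 3 mg/kg 30 minutes before. Run ten minutes at about 400 to 600 lux, and measure locomotion too.

Check your coordinates in two or three mice first, because the neighboring septum and striatum are also GABAergic and will express the virus. Confirm inhibition by slice recording or reduced Fos, especially if behavior doesn't change.

Caspase is my last choice. Compensation can hide an effect, and losing these neurons can cause epilepsy within one to two months, probably by disinhibiting the basolateral amygdala. Seizures can pass for anxious freezing, so you would need video and EEG during testing. Acute silencing may be safer, but check a few mice the same way.

Choose stGtACR2 only if you need timing within seconds. Your blue laser suits it, and short sessions can work without a commutator, but you would need a slotted doorway and well shielded ferrules.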